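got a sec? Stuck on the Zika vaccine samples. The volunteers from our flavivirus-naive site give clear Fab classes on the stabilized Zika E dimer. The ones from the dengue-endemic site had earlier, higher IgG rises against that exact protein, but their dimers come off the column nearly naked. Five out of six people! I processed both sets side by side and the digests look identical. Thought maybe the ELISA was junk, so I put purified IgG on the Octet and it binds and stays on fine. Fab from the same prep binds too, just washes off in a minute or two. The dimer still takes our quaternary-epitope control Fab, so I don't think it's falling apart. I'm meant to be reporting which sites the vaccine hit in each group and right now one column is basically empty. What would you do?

I'd map these samples on dengue E as well, because your Octet result says the Fabs are probably falling off Zika E during SEC. IgG can hold on with both arms, but a Fab that leaves in a minute or two won't survive a half-hour run, however much you add. The likely reason is recall of dengue memory antibodies that cross-react weakly with Zika E, which also fits the early, high titers. Those Fabs may stay on the antigen that primed them. That isn't guaranteed, so check prevaccination dengue serology and Fab off-rates on E dimers from the locally circulating serotypes first.

Where they hold, complex pre- and postvaccination Fab with each dimer separately, including Zika. Sites that appear or increase on any antigen are your candidate boosted sites. The baseline is essential, since these donors probably had dengue antibodies already.

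To see them on Zika E itself, skip the column. Take two endemic donors and one naive donor, incubate the dimer with concentrated Fab, then dilute and stain within seconds. Free Fab will crowd the background, so try several ratios and include a Fab-only grid. If that's too messy, cross-link before SEC, starting with about 0.05 to 0.1% glutaraldehyde for five to ten minutes in PBS or HEPES, then quenching with Tris. Enriching the antigen-specific IgG before digestion should help with either approach. Run your control Fab and a nonimmune Fab through the same fixation to check for epitope damage and false attachments, and treat both cohorts alike for the final comparison.

In parallel, run competition on the Octet or by ELISA using intact IgG from both bleeds, which keeps the avidity, checks any sites seen only on dengue and gives you a fallback if EM fails. Use monoclonals against the fusion loop, domain III and the E dimer epitope, bearing in mind that neighboring sites can block each other. The fusion loop is a prime suspect after dengue, and is largely buried in a stabilized dimer, so compare binding to wild-type E and a fusion-loop mutant too.

For now, fill that column with "IgG binding detected, Fab dissociates rapidly, epitopes unresolved by SEC-based EM on Zika E in five of six donors," and show the sensorgrams. Report the sixth donor individually and check their dengue history, as they may be unexposed. An empty column would suggest that the vaccine hit nothing, when you may have found a real difference between the groups.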